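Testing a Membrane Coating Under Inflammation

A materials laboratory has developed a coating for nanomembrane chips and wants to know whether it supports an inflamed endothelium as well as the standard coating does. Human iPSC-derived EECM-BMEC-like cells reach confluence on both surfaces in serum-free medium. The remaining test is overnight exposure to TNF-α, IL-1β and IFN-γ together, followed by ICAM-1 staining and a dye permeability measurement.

Establish the dose on the standard coating first, because customary ng/ml concentrations can strip these cells and make a good surface look faulty. Apply 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine apically. Examine every live membrane completely by phase contrast before interpreting staining or permeability. Expect activation near 10 pg/ml, mostly disrupted barriers near 25, and cell loss at 50 to 100. Compare the coatings at a dose that raises ICAM-1 while preserving coverage. These approximate thresholds come from one line and platform, so let the local titration decide.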